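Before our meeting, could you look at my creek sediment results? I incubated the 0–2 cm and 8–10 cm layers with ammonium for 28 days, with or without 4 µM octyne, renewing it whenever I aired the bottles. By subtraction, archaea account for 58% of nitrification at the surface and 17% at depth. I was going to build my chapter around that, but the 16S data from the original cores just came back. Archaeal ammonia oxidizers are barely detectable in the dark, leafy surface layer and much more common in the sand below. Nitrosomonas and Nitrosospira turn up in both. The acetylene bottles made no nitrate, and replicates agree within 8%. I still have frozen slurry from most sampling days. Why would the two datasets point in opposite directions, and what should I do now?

My best bet is that octyne only partly worked, especially at the surface. Even when renewed, 4 µM can leave sediment bacteria substantially active, and they get counted as archaea, so uneven inhibition mimics a depth trend. Sorption to leafy organic matter, degradation or less sensitive strains are possible causes. Tight replicates and clean acetylene controls wouldn't reveal that. Meanwhile, four weeks with added ammonium favors bacterial growth, which could shrink the archaeal share in the sand. Less likely, archaea grew in the surface bottles, or your 16S primers missed them.

Run archaeal and bacterial amoA qPCR on the frozen slurries, starting with the first and last days of every treatment. Bacterial growth alongside nitrate production under octyne would point to incomplete inhibition in that layer. Archaeal growth would suggest real enrichment, but says little about nitrification if it's similar under acetylene. If neither explains the nitrate, check comammox. Also plot nitrate over time, since acceleration in the deep controls would suggest growth distorted the 17%. If bacteria escaped, fit a growth model to each layer's nitrate, ammonium and amoA data across treatments, estimating the fraction of bacterial activity left under octyne.

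Then repeat with fresh sediment for 24 to 48 hours, comparing 0, 4, 8 and 16 µM octyne in each layer and measuring headspace loss if possible. Include surface slurry spiked with Nitrosomonas to test whether the dose works there. If it doesn't, dilute the slurry or cross-check with allylthiourea.

Don't build the chapter on those percentages yet. Call both octyne-resistant nitrification, which may include bacteria. Bring the time courses to the meeting, as the depth pattern in community composition may be your stronger story.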